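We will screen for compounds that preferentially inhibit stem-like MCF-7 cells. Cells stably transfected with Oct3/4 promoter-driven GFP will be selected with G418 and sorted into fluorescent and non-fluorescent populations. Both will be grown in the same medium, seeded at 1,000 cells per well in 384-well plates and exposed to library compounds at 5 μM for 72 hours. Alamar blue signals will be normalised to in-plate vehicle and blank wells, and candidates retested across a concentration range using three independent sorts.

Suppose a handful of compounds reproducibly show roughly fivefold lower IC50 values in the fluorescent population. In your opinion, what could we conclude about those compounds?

I start from what an Alamar blue comparison assumes: cultures whose dye reduction tracks viable cell number and whose growth is reasonably comparable. Adherent MCF-7 cells suit it well, and these two populations share a parent line, medium and seeding density. Normalising each to its own vehicle wells removes baseline metabolic differences, and GFP is spectrally well separated from resorufin.

Still, I wonder whether the fluorescent cells could simply be easier to poison, through GFP burden, sorting stress or a different growth rate. That would need to shift IC50 values fivefold, reproducibly across three sorts. Both populations have been through selection and sorting, and general fragility should shift many of the library's toxic compounds in the same direction. A handful standing out fits compound-specific sensitivity much better. A growth difference could favour antiproliferative agents in particular, so I would look at vehicle doubling times and the other toxic compounds, but I would not expect it to explain a fivefold gap by default.

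I also ask whether the reporter marks the state I care about, and keeps marking it for 72 hours. Drift between states would tend to make the populations more alike and shrink the difference, so it is unlikely to create these hits. However, Oct3/4 promoter activity is only a proxy for stemness in MCF-7 cells, and fluorescence also depends on transgene integration and silencing. That limits what I can call the cells, while leaving the measured selectivity intact.

I would conclude that these are credible hits, about fivefold more potent at reducing growth or metabolic viability in the Oct3/4 reporter-positive population, and worth pursuing as candidate inhibitors of stem-like cells. I would not yet claim that they kill cancer stem cells or act on Oct3/4. Cell death measurements and mammosphere formation after washout, including in unmodified MCF-7 cells, would be the natural next steps.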